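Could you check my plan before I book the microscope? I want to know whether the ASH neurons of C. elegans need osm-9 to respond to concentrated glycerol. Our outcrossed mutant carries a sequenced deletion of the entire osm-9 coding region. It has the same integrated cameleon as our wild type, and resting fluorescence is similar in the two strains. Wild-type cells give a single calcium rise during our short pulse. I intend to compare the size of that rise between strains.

Go ahead with those two strains. An additional mutant is needed when the available allele removes only regulatory DNA, because the neuron may retain gene function even when behavior is defective. Your deletion removes the whole coding region, so you already have a null, and the similar brightness lets you use your usual exposure.

Record both strains at matching settings over several days. For each animal, calculate (Rf − R0)/R0, using the YFP/CFP ratio before the pulse as R0 and during the rise as Rf. A lost rise supports a requirement for OSM-9, while any remaining response suggests another pathway.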